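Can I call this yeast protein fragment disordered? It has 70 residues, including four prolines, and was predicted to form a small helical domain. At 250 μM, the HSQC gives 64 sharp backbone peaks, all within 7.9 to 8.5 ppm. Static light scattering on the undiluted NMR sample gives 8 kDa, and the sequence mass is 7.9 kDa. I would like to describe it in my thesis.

Rigid residues give broader NMR lines as particles get heavier, so an aggregated, folded protein can display only its flexible parts. That possibility calls for dilution and CHAPS when peaks are missing or the particles might be large. Your scattering measurement, however, shows a monomer in the very sample you recorded, and you see 64 of the 65 expected peaks. There is no hidden core to recover. Go ahead and describe the fragment as predominantly disordered under these conditions, reporting the buffer, temperature, peak count and measured mass.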